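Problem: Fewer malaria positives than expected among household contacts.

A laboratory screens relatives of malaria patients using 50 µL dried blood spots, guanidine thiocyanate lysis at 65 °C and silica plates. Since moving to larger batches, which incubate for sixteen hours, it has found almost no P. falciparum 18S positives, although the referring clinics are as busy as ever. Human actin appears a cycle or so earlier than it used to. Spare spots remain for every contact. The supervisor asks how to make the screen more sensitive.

Most people would first lyse even longer or load more eluate, trusting actin to show that extraction is working. Neither addresses the likely fault. Sixteen hours in this hot buffer can reduce parasite recovery by thirtyfold or more while improving the host signal.

1. Return to one hour of shaking at 65 °C. Allow two hours if you also need the roughly 2 kb kelch13 amplicon.
2. Bind, wash and elute at once. Leave any spots you cannot finish dry until tomorrow.
3. Confirm the cause, since the evidence comes from a single laboratory and field samples remain unvalidated. Extract at least three spots at about 2,000 parasites/mL under each timing, and run 18S in duplicate. With efficient amplification, relative recovery is about 2^(one-hour Ct − sixteen-hour Ct). If the long incubation gives no signal, use the highest detectable Ct to obtain an upper bound on recovery.
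4. Retest the affected negatives from their spare spots.
5. Extract a low-density positive and a blank with every batch, and withhold negative reports whenever that positive fails.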